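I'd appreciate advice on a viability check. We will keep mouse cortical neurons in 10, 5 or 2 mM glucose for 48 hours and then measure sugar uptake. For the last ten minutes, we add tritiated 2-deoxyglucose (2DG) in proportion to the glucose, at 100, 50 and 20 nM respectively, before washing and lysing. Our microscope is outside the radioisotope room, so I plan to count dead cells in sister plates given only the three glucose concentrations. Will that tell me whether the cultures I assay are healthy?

Most people would start by staining sister plates kept in glucose alone, and here that is the right check.

It would fall short if you were using millimolar 2DG to inhibit glycolysis for a day or longer. Under those conditions, a glucose level that neurons normally tolerate can become inadequate, and lowering both sugars in proportion can increase death. Each mixture then needs its own survival test. Your 2DG is nanomolar, with one molecule for every 100,000 of glucose, and is present for ten minutes. It is a tracer that offers no meaningful competition, so the sister plates experience essentially the same metabolic conditions as the assay plates.

You can go ahead as planned.

1. Seed the viability and uptake plates from the same preparation, with matching well format, density and medium volume, so that they consume glucose at similar rates.
2. Switch both sets to 10, 5 or 2 mM glucose together. Balance osmolarity with mannitol, and give every well the same washes.
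3. At 48 hours, stain the sister plates with propidium iodide and Hoechst. Image several fields per well at positions chosen in advance.
4. Calculate the dead fraction as propidium iodide-positive nuclei over Hoechst-positive nuclei. Keep the total counts as well, because detached cells will be missing from that fraction.
5. Compare the two lower glucose groups with the 10 mM group within each preparation, and repeat with independent preparations.
6. Run the ten-minute uptake assay on the matching plates and report viability alongside it. If a group has lost cells, account for that before interpreting a smaller signal as lower uptake per neuron.

There is no need to add a 2DG survival series or to image the radioactive wells.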